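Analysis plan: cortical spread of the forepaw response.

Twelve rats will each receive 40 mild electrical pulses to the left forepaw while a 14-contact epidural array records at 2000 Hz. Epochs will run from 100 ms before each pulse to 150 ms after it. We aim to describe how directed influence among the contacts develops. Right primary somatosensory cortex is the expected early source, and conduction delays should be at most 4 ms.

A hasty map could show no clear source, or the wrong one, despite excellent model fit. This can happen when a General Linear Kalman Filter is fitted to all trials at once at this rate with adaptation constants near 0.02, because rapid adaptation across many lags turns noise into connections. Such pooling requires downsampling or much smaller constants.

We will therefore estimate one model per epoch, using eight lags and setting both constants to 0.03. Its coefficients give A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs), where r is the lag and Fs the sampling rate. The influence of contact j on contact k, |A_kj|²/Σ_m|A_km|², will be averaged over epochs and a prespecified band. We accept delayed peaks in return for fewer false links.

Acceptance will depend on the somatosensory contact's lead in summed outflow over the next strongest contact, measured at its peak. The 95% bootstrap interval across animals must exceed zero. We will also examine latency and compare expected targets with equidistant controls. Because these settings are provisional, adjacent orders and constants will be tested.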